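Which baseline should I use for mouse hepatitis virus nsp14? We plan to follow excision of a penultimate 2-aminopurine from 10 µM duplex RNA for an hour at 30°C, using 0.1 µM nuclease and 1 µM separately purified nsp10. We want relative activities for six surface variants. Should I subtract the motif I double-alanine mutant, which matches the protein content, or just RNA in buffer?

Best answer: One of those baselines contains an enzyme whose inactivity is inferred from its design. Removing catalytic residues sometimes leaves a little turnover, and product then accumulates long after a healthy enzyme would have finished. If your double mutant does this, subtracting it will understate every variant, and a weak one could come out dead or negative.

For your enzyme, that is only a suspicion, since its mutant reads flat by FRET. But reports on the SARS-CoV-2 equivalent, D90A/E92A, conflict. With nsp10 and your reporter placement, it can lag and then slowly rise, while other labs see nothing by FRET or gels, even with ample enzyme. Nobody knows why.

Use RNA in buffer as zero, and measure the double mutant as a seventh variant, reading well past the wild-type plateau. If it climbs, assay nsp10 alone, each nsp14 alone and the mixtures at matched concentrations before blaming RNase. Comparable activity from one component suggests contamination. Activity only on mixing supports intrinsic catalysis, though wild-type carryover remains possible. Check the same preparation on a gel.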